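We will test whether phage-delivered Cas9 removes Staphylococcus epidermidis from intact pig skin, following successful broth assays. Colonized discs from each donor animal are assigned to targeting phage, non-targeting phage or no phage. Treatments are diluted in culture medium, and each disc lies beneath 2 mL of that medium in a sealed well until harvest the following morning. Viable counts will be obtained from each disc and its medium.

**Design check.** Liquid dosing can hide a functional construct when a thin film is left on skin in open air. The film is gone within minutes, whereas the bacteria probably need hours of hydration to produce the payload and die. That setting calls for hydrogel. These discs remain submerged throughout treatment, so the liquid protocol will proceed unchanged.

**Primary outcome.** We will add the disc and medium counts for each well, so that detachment is not mistaken for death, and take log₁₀ of the total. Replicate wells will be averaged within donor and treatment.

**Estimate.** For each donor, we will subtract the targeting value from the non-targeting value. We will report the mean of these paired differences and its 95% confidence interval. Comparing non-targeting phage with no phage will show any effect of the carrier itself.

**Interpretation.** A narrow interval around zero will be read as little guide-dependent killing under these conditions. The result will not establish performance on skin exposed to air.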